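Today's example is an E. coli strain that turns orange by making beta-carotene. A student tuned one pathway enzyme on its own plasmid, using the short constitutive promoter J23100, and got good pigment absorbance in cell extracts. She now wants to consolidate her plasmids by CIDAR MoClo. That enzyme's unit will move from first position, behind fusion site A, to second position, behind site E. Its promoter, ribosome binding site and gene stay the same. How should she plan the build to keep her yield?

Most of us would reuse the parts and expect the same enzyme level. But RNA polymerase also touches DNA upstream of the -35 box, and with a promoter this short, that includes the four-base assembly scar. Expect J23100 to be ten or more times weaker behind E than behind A. A translational insulator cannot help, because the loss is in transcription.

Her simplest answer is to leave that unit behind A. If it must move, she should not trust a spacer designed to be neutral, since such spacers give unpredictable expression too. She should put a fluorescent reporter behind each junction she needs and take the A level as her target. In the worst context, she inserts 36 random bases between scar and promoter, then measures about two 96-well plates of clones by flow cytometry. She retests and sequences those whose geometric means match the target.

The chosen spacer and promoter now travel as one part. Polymerase can reach beyond the spacer, so she must still check pigment from the finished plasmid.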